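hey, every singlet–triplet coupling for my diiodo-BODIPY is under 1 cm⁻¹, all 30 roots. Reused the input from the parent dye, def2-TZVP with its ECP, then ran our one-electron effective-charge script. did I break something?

Most likely your TDDFT is fine and the script is incompatible with the iodine ECP. def2-TZVP replaces 28 core electrons on iodine, leaving smooth valence pseudo-orbitals with little amplitude near the nucleus, where the 1/r³ spin–orbit operator gets most of its strength. An effective charge meant for all-electron orbitals then misses nearly all the heavy-atom effect. The parent had no ECP atoms, so it never exposed this.

Look at the charge the script assigns to iodine. A value near 53 points to that mismatch, since charges fitted for iodine ECPs are far larger and specific to the core and basis. If it's missing or zero, the script may be silently skipping iodine. Zeroing it yourself is a quick test: if the couplings barely change, iodine wasn't contributing.

The cleanest fix is an all-electron single point on your existing geometry. In ORCA, use ZORA with ZORA-def2-TZVP on the light atoms, SARC-ZORA-TZVP on iodine, SARC/J and RI-SOMF(1X), and set DOSOC true in the %tddft block. Check the electron count to make sure the ECP is gone. If you need to keep it, use a code that supports the matching spin–orbit ECP.

You should then see some couplings of tens to hundreds of cm⁻¹, especially for states involving iodine lone pairs or C–I antibonding orbitals. S1 to T1 can legitimately stay small because both are similar ππ* states, so it's all 30 being tiny that gives the problem away.

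Run the parent the same way for a fair comparison. If that also disagrees badly with your script, check the script's units, basis function ordering and amplitude normalization.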